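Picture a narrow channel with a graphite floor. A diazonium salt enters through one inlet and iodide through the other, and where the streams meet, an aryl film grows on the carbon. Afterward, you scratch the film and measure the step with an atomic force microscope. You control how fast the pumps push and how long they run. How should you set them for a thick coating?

Look for a middle speed. Rush the liquid through and little reacts, but let it crawl and you may again get only a monolayer. The likely culprit is iodine, which forms along with your radicals and destroys them as it collects.

Divide channel volume by combined flow, and aim initially for about 0.2 seconds. Evidence for that figure is limited, so try flows above and below it for equal times. The thickest film marks your best supply of surviving radicals. Hold that flow and let time add the layers, allowing hours for a few nanometers.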